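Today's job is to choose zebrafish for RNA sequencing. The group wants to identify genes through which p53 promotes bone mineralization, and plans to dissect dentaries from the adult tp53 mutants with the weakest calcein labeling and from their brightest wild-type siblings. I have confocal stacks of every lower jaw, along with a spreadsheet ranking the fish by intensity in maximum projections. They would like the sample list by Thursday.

The genotype is what stops me, because losing p53 reduces breeding tubercles. These skin spikes on the jaw have dead keratinized tips that take up calcein, and a full projection merges them with the dentary. A dim mutant could have normal bone. Even a wild type can slide down the ranking overnight by shedding its caps, then need 7–14 days to recover. We could spend the sequencing budget explaining a bone defect that does not exist.

I will rebuild the ranking first. In orthogonal views of each stack, I will find the superficial hollow cones, draw the boundary between epidermis and bone, and mask the epidermis before projecting. A brightness threshold cannot make that distinction. Next I will measure the same anatomical stretch of dentary in every fish, clear of cones that might shade it, subtract background and divide by the fluorescent reference.

If the mutants remain dimmer, I will seek micro-CT confirmation, since the masking rests on anatomical reasoning. If they do not, the group should revisit its premise before dissecting anything.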